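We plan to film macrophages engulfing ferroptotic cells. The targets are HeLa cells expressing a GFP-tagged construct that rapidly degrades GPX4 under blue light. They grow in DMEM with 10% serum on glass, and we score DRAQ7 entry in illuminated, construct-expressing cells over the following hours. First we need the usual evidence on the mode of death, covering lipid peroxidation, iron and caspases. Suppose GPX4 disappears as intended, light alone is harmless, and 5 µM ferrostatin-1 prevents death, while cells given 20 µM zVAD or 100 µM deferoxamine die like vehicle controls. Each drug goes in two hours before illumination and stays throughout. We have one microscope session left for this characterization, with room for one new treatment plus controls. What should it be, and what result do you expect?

Ferrostatin-1 rescues and zVAD does not, so I have evidence for lipid radical chemistry and none for a caspase requirement. Iron is the gap. Either this death does not need it, or deferoxamine never removed the iron that matters.

Blue light does more than trigger degradation. It excites riboflavin in DMEM, which could oxidize lipids without iron, but harmless illumination argues against that being the main cause. The construct's own chromophores could also make oxidants. GFP is a poor photosensitizer, though, and even lipid hydroperoxides made by light would normally rely on iron to generate further radicals.

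DRAQ7 and solvent are present in the rescued wells too, so I doubt either is killing independently. zVAD can divert cells into necroptosis, but HeLa cells generally lack RIPK3, and that would not explain the ferrostatin result.

Deferoxamine deserves more suspicion. Medium and serum supply iron, although far too little to saturate 100 µM chelator. Its iron complex absorbs blue light but is fairly unreactive. More importantly, the polar groups that bind iron also make the drug cross membranes poorly, so it enters largely by endocytosis and reaches lysosomes first. That can suffice when death develops slowly. With only two hours of pretreatment and abrupt GPX4 loss, plenty of cytosolic ferrous iron could remain, though results differ between labs on whether deferoxamine protects cells triggered this way.

An overnight pretreatment might drain that pool, but it would also arrest growth and could alter construct expression. I want a chelator that enters within minutes and is unlikely to trap radicals itself, since that would merely repeat the ferrostatin experiment. The small, neutral ferrous chelator 2,2′-bipyridyl fits, having no readily donated hydrogen atom.

I would use the session for 100 µM 2,2′-bipyridyl, added two hours before illumination and kept throughout, alongside vehicle and ferrostatin controls. I would score unilluminated treated cells for toxicity and confirm that GPX4 still disappears with the chelator present. I expect DRAQ7 entry to be strongly reduced or delayed, perhaps less completely than with ferrostatin, which would support iron-dependent ferroptosis. I am moderately confident, since poor deferoxamine access is still an inference.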